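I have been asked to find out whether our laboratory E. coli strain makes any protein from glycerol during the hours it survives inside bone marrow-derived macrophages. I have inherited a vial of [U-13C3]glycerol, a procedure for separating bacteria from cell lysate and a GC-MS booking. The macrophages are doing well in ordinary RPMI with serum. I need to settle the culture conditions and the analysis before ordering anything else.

I must take glucose out of the medium when I add the bacteria, and keep that period short. My instinct would be to leave a little in for the macrophages. However, in J774A.1 cells carrying Listeria, even 2.5 mM can prevent glycerol from labelling either partner, although the cultures look fine. My RPMI contains 11 mM. The tracer has to pass through the host, and glucose may block its entry, so I could get a blank that says nothing about E. coli.

That warning rests on one mixture in one cell line, with no established mechanism or threshold. I will therefore pilot my cells with and without glucose.

I will raise the macrophages in their normal medium. At infection, I will wash them and add glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine. Every later change must also be glucose-free. Dialysed serum seems prudent, though its benefit is untested.

I will harvest at about six hours to limit harm to the cells, comparing viability and bacterial counts with a glucose-fed infection. Then I will separate host and bacterial protein, hydrolyse each and run the GC-MS. After natural abundance correction, percentage excess is 100 × Σ(i × fᵢ)/n, with fᵢ the fraction of molecules having i of their n carbons labelled.

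How will I read it? Two unlabelled fractions would make me suspect delivery, check for leftover glucose and repeat. Successful labelling from glucose would not reassure me about glycerol. Bacterial enrichment well above the host's would suggest direct use, which I would confirm with a mutant unable to catabolise glycerol. If only the host is labelled, I need to check that these bacteria are making protein at all.

Even a positive answer will not measure glycerol's contribution in glucose-fed cells, since withdrawal may increase reliance on it and unlabelled host glycerol goes unseen.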